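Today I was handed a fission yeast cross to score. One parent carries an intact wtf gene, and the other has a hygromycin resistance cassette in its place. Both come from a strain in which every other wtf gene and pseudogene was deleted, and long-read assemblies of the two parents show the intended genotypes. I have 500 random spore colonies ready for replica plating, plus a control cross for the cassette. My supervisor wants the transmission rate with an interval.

Do I need any more sequencing first? That matters when the parents carry related wtf genes, since gene conversion in an earlier cross can turn one into an antidote that hides drive. These parents have no other wtf copies, so there is no paralog to convert or to screen.

I will score the cross as usual. Transmission is the number of hygromycin-sensitive colonies divided by the total. I will attach a 95% binomial confidence interval, test against 50%, and check that the cassette segregates evenly in the control.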